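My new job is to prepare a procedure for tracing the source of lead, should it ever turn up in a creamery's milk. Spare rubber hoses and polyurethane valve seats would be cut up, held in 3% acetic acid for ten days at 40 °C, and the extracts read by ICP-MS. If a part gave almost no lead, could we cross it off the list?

We would be excluding a source because it yields nothing under a substitute condition. That works only if the substitute draws out at least as much as real service does, and a solvent that strips one material can leave another almost untouched.

With acid substituting for milk, a lead-releasing valve seat might look innocent and stay in the line while we searched elsewhere.

Acid isn't a dependable worst case for elastomers. The usual dairy simulant, 50% ethanol, sometimes extracts over a hundred times as much lead, for reasons still unproven, while some rubbers give more to acid. So I couldn't cross the part off.

I'll specify separate pieces in both liquids, at 2 mL per cm² for the full ten days, with matching blanks. Each part will be judged on its higher lead result. Since ethanol is an uncertain model of milk, suspect parts will then be tested in milk itself.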